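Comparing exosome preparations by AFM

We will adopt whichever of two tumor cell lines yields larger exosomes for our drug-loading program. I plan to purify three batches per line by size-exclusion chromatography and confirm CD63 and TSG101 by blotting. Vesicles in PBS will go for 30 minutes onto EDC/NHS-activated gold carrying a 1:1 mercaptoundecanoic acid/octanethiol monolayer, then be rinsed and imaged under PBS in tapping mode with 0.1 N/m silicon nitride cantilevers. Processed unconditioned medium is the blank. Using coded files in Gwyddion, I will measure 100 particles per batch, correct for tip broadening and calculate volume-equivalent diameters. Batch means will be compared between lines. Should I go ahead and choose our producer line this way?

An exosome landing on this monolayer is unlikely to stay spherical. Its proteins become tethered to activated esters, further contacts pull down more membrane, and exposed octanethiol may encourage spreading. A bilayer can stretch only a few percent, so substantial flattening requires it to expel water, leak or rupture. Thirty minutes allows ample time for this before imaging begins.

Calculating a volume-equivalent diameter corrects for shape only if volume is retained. A vesicle that has leaked will read too small, and one that has ruptured may be counted as fragments or missed altogether. Would that affect both lines equally? There is no reason to assume so. Spreading depends on size, membrane stiffness and the proteins available for coupling, all of which may differ between tumor lines. Larger vesicles are generally easier to flatten, so the surface could remove the very particles that distinguish the better producer. A large difference might survive, but a modest one could vanish or reverse in all three batches.

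The other safeguards would not expose this. Liquid imaging and soft cantilevers limit damage during measurement, after attachment has already occurred. Tip correction addresses width, the blank reveals particles from the medium, and the blots describe the stock before it meets the gold. What is needed is a size measurement that does not depend on this surface.

I would not choose the producer from these AFM diameters. Size aliquots of the same three batches per line by cryo-electron microscopy, measuring about 100 membrane-bounded vesicles per batch suspended in ice, and base the choice on that ranking.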